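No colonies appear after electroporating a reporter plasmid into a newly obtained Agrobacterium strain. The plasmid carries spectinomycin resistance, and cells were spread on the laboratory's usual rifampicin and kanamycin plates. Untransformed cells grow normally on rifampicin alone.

The plates are almost certainly the problem. The plasmid confers spectinomycin resistance, so kanamycin kills the transformants too.

Repeat the electroporation, recover for two to three hours at 28°C without antibiotics, and plate on your usual rifampicin plus 50 to 100 µg/mL spectinomycin. Allow two to three days, then confirm colonies by PCR. Any refrigerated recovery culture is worth replating too.

Include a no-DNA control, since some strains already tolerate spectinomycin, and check whether the new strain needs another antibiotic to maintain a helper plasmid. If the map also shows kanamycin resistance, that may be the plant marker.

If the correct plates stay empty, test the cells with a known good binary plasmid and check whether your vector needs pSoup to replicate.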